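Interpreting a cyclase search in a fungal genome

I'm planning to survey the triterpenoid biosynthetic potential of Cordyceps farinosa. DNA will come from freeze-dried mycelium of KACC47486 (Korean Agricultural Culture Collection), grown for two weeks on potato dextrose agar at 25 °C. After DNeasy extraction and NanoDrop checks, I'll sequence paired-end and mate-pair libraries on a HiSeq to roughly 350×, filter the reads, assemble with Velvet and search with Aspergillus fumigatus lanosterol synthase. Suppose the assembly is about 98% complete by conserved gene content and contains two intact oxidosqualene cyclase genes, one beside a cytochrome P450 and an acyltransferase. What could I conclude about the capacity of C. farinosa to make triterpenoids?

The search compares Cordyceps sequences with an Aspergillus enzyme, so the query and hits may differ in function as well as ancestry. Oxidosqualene cyclases are conserved enough for detection across this distance, but a few active-site substitutions can change their product. Similarity therefore establishes the family without establishing what each enzyme makes. One copy is expected to supply lanosterol for ergosterol, so a single hit would say little about specialised metabolism. A second copy beside plausible tailoring genes is much more informative.

That second copy could in principle be an assembly artefact or a contaminant. With a cultured isolate, roughly 350× coverage and mate-pair links, this is unlikely, provided the copies have distinct sequences, different flanking genes and ordinary read depth. Completeness also does not transfer exactly from conserved genes to biosynthetic clusters, which can occupy repetitive regions that assemble poorly. That error could hide additional genes, but would not undermine the two recovered.

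The supported conclusion is that KACC47486 probably has a housekeeping lanosterol synthase and a candidate cluster for an oxidised, acylated triterpenoid. This is good evidence of biosynthetic potential in C. farinosa, although other strains may differ. The arrangement is reminiscent of fusidane pathways such as that for helvolic acid, so comparison with both protostadienol and lanosterol synthases is a useful next step. Identifying the product and showing that it is made would require metabolite analysis linked to gene deletion or heterologous expression.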